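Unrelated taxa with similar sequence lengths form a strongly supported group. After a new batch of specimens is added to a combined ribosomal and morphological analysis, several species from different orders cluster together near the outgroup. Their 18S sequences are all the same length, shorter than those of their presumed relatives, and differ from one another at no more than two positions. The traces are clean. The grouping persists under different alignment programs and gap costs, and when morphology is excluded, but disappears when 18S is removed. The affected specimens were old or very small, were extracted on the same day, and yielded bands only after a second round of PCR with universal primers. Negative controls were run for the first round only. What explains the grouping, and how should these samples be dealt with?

The likeliest explanation is a shared contaminant. Species from different orders should not have virtually identical 18S, and reamplifying poor templates with universal primers readily picks up fungal, human or other stray DNA. Clean traces only show that one template dominated, and a blank first-round control can hide contamination that appears in the second.

BLAST the sequences and compare them with everything recently handled in the lab. A fungal or protist hit suggests contaminated reagents or specimens, while a match to one of your own samples suggests carryover. To locate the source, take water controls and a fresh blank made with the original extraction reagents through both rounds. Product in the blank alone implicates extraction, whereas product in the water implicates PCR reagents or handling.

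Remove these 18S sequences, code them as missing and rerun the analysis. Keep the morphology, but verify any other markers from those extracts.

Then re-extract with fresh reagents, away from PCR products, using a nondestructive soak for tiny vouchers. Amplify overlapping fragments of about 150 to 300 bp with primers specific to your group, carrying blanks through every round. If no tissue remains, try those primers on the existing extracts, which may still hold genuine template. Failing that, use fresh specimens or leave 18S missing.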